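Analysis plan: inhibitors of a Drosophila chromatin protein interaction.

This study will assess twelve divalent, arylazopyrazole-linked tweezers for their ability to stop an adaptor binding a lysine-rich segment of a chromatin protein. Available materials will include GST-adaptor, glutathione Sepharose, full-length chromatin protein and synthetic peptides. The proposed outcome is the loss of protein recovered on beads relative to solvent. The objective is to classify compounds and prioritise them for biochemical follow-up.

No compound will be classified from a pull-down unless it passes a bait-free bead control. Beads and prey will be incubated with solvent or compound at assay concentration and washed. Persistent yellow colour, compound-dependent retention or aggregation will make the result uninterpretable, and it will not count as inactivity. Most such tweezers adhere to glutathione Sepharose, probably obscuring inhibitors. Because this is established with Importin α and Taspase 1, the fly system will be checked directly.

The primary outcome will instead come from fluorescence anisotropy. Cy5-labelled segment peptide at 50 nM will be preincubated with 20 µM compound before adaptor is titrated to saturation, with peptide and compound held constant. Total intensity will be recorded, but quenching alone will not count as competition. Quadratic binding fits will give each apparent KD, which will be divided by the solvent KD. Compounds whose confidence intervals do not resolve them will be tied.

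Since dilute peptide may be easier to block, the largest reproducible shifts will go first to resin-free confirmation on full-length protein.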